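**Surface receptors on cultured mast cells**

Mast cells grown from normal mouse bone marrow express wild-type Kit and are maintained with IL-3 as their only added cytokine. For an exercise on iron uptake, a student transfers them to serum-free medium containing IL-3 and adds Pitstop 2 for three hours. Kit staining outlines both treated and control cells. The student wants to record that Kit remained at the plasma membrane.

This Kit is wild type and has no ligand, so it already resides at the surface. Trouble arises with constitutively active Kit, which is continually internalised. Clathrin blockade can divert that receptor into a filipin-sensitive route, depleting it within about three hours. Retention then calls for 50 µM Pitstop 2 plus 1 µg/mL filipin and, because laboratories report mixed results, your own blot confirming that mature Kit survives. These cells have no such activated traffic to divert. The student should record the staining as surface Kit, with no need for filipin.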